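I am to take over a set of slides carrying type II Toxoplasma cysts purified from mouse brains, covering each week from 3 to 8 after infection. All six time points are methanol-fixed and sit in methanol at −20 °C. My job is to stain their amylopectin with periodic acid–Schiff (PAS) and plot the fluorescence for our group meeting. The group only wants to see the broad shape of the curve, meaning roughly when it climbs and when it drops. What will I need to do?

The methanol makes me pause, since cysts of this kind come out dimmer after it than after paraformaldehyde and cold buffer. That would cause trouble if some weeks had been preserved differently, because the changeover could pass for biology. It would also matter if I borrowed intensity thresholds from paraformaldehyde slides, since my pixels would land in lower bins and suggest less amylopectin.

Neither applies to me. Every week has had the same treatment, and I am only after the overall rise and fall, which methanol slides retain in this system over these very weeks. The set suits the question, so I can work through it in the ordinary way.

1. I will take slides from all six weeks and stain them in one session with the same solutions.
2. I will rinse off the methanol, apply 0.5% periodic acid for 5 minutes and rinse again.
3. I will add Schiff reagent, diluted 1:10 in tap water, for 10 minutes in the dark, then wash and mount the slides.
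4. I will find an exposure that leaves the brightest cysts unsaturated and hold it for the whole set.
5. I will outline each cyst, record its mean intensity and plot the values against week of infection.
6. I will state the preservation method in the legend and keep intensities from any paraformaldehyde series out of the plot.

If the last week turns out much dimmer than the one before, that alone gives me no reason to blame the fixative. The signal also falls late in this window when paraformaldehyde is used throughout.

For a series starting from scratch I would pick paraformaldehyde and refrigerated buffer, but this job calls for no new mice or replacement slides. I will book the microscope and stain what is in the freezer.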